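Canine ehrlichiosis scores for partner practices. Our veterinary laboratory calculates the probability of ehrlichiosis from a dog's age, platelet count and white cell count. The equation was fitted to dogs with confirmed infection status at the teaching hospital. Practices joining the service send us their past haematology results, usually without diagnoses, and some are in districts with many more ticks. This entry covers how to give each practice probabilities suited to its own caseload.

Blood counts vary between practices even among dogs with the same infection status, so scores alone cannot reliably reveal prevalence.

1. Run confirmatory tests on about 100 consecutive eligible dogs, regardless of score. This measures prevalence π to roughly ±10 percentage points, whereas score-based algorithms can mistake practice differences for infection.
2. Multiply each dog's predicted odds by π(1 − t)/[t(1 − π)] to replace the training prevalence t.
3. Check calibration in other confirmed dogs, because this guidance rests on human dengue data and adjustment may not suffice.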